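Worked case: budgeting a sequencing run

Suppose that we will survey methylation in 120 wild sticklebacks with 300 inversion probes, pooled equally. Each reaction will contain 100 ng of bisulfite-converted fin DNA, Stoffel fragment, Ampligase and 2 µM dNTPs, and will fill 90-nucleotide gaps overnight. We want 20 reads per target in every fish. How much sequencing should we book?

Multiplying fish, targets and depth gives 720,000 useful reads. Turning that into a booking requires a yield, and ours depends on a reactant supplied in great excess. Excess is not always harmless, since it can divert material into dead ends. A polymer given too much short diamine linker softens at a lower temperature, probably because linkers attached at one end loop back and use up sites without bridging chains.

Our dead ends would be empty or chimeric circles, which consume reads without reporting methylation. A budget that assumes efficient capture could fall far short.

In Stoffel and Ampligase capture of converted human DNA, more dNTP can give fewer inserts, for reasons not yet established. Labs' results are mixed, and for fish this is only a suspicion. Before booking, set Km aside and pilot 16-hour fills near 50 °C at 5 and 50 nM, alongside 500 nM and the planned 2 µM. Choose by insert fraction and target coverage. Divide the useful reads required by the measured insert fraction, then allow for off-target inserts, which can be common, as well as duplicates and uneven capture. Plan the analysis around perhaps 150 usable targets until the pilot shows otherwise.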